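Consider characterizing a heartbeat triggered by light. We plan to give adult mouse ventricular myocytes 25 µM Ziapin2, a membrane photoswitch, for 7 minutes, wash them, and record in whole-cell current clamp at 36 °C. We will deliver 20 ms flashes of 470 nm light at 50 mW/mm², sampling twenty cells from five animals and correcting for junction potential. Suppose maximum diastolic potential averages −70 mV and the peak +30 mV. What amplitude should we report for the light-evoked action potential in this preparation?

Ziapin2 partitions into the membrane and changes its capacitance when illuminated. A flash produces a brief hyperpolarisation followed by a depolarising rebound, and if that rebound reaches threshold, the cell's own voltage-gated channels generate the action potential. We measure its amplitude from the maximum diastolic potential to the peak, giving +30 − (−70) = 100 mV. The junction potential correction shifts both voltages equally, so it leaves their difference unchanged.

We might wonder whether Ziapin2 alters ion channels simply by sitting in the bilayer. That would matter if we attributed a slower upstroke or longer duration to photoswitching, or claimed that these action potentials matched those of untreated cells. Here we are describing the light-evoked response in loaded myocytes, so any such effect is already part of the preparation being measured and cannot change the subtraction.

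We should therefore report a mean light-evoked action potential amplitude of 100 mV, with the variability calculated from the individual amplitudes of our twenty cells from five animals.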